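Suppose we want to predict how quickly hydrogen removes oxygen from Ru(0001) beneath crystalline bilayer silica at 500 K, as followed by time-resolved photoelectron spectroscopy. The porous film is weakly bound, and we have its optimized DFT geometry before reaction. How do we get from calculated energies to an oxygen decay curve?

The usual route takes barriers from one film treatment, which buries a geometric assumption inside an exponential.

Each step has k = A exp(−E/kBT), where E is the transition-state energy minus the initial energy. Both energies depend on which coordinates may relax. With equal prefactors,

k(pinned)/k(relaxed) = exp(−ΔE/kBT),

where ΔE is the barrier increase on pinning. For OH + H under this film, ΔE can be roughly 0.7 eV, for reasons still unsettled. At 500 K, that lowers the constant about ten-millionfold.

The spectrometer, however, follows the whole network. For a simple irreversible sequence, the mean completion time is τ = Σ(1/kᵢ), using effective first-order constants. A negligible term can grow enormously and remain negligible, while a modest change in slow hydrogen entry can matter.

It follows that we need two decay curves. Calculate the key reaction paths, plus entry and escape through each layer, fully relaxed and with all film atoms' x and y fixed at their unreacted values, leaving z free. Solve both kinetic models. If the curves support the same conclusion, keep one and state the barrier spread. Otherwise, finish and report both pathways.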